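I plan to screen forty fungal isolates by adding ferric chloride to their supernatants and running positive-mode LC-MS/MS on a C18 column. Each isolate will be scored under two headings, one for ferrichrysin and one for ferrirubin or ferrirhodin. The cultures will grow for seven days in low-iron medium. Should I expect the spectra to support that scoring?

Best answer: Your list includes two isomers that will be measured with a metal bound, and spectra of complexes can conceal differences between their ligands. Ferrirubin and ferrirhodin do fragment similarly. Anyone needing to distinguish them by MS/MS would remove the iron, after which the protonated trans compound loses internal hydroxyornithine and the cis compound chiefly loses its acyl groups.

However, the resemblance can only cause an error if the two isomers lead to different scores, and you put them under one heading. Either one, or any mixture, earns the same tick. Ferrichrysin has acetyl side chains and is about 210 Da lighter, so it can't be confused with them.

So yes. Add the ferric chloride as planned, and expect [M+H]⁺ near m/z 801.3 for your first heading and 1011.4 for your second.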